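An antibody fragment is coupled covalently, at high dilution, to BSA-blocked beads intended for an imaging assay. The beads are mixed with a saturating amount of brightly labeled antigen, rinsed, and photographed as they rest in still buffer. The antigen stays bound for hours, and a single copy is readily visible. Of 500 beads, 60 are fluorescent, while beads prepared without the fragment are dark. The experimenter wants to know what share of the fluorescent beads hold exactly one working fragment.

Begin with what a positive bead represents. In a force assay, a bead may bind once and never again, probably because the pull removes a molecule that was only adsorbed. Counting it overstates the number of lasting binding sites, which is why those assays call for repeated binding and ligand-free controls.

These beads are read in still buffer, and nothing pulls on the fragment. A working fragment on a bead belongs in the count however it is attached, so every fluorescent bead can be scored as positive.

Fragments land independently on many similar beads. The number n per bead therefore follows a Poisson distribution with mean λ:

P(n) = λⁿexp(−λ)/n!

A bead is dark when n = 0, so the positive fraction is f = 1 − exp(−λ). Rearranging gives λ = −ln(1 − f).

Exactly one fragment occurs with probability λexp(−λ). Dividing by f gives its share among positive beads.

Here f = 60/500 = 0.12 and λ = 0.128, so the share is 0.128 × 0.88/0.12. About 94% of the fluorescent beads should hold one working fragment.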